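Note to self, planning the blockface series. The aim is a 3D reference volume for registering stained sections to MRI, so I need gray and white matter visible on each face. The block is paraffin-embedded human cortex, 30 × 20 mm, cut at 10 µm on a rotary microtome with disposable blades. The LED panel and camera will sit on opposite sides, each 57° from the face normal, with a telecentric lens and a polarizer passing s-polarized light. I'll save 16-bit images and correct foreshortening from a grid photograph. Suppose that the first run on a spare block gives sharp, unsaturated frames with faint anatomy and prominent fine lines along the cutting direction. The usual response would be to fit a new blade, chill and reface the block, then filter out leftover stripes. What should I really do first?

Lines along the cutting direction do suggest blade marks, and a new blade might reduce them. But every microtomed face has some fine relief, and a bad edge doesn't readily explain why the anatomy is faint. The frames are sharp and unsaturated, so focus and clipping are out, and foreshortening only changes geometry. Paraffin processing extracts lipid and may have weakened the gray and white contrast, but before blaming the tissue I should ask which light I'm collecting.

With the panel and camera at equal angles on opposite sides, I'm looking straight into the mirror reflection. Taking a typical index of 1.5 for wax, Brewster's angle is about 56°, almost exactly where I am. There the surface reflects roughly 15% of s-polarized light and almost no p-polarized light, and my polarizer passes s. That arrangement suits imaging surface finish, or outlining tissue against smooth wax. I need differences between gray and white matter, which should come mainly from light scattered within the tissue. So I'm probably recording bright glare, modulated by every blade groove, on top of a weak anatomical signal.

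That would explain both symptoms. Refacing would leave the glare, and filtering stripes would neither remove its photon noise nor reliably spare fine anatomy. The test of any remedy is whether the resulting stack will match my stained sections. Those contain only the tissue at the face, so anatomy seen through translucent wax would mislead the registration. Stripes can be partly filtered afterward, but I have no simple way to tell which depth a boundary came from. That makes the darkest, cleanest image the wrong target, and argues against turning the polarizer to reject the surface altogether. The panel's position gives me another control, since the mirror reflection depends strongly on direction.

I couldn't calculate how far to move it, or whether a useful compromise exists. The little experimental evidence I have to go on suggests that a few degrees is enough to restore contrast, sometimes reversing which tissue looks brighter, and that going far enough to erase the lines brings in buried tissue. No single offset is established for every rig.

So I'll first raise the panel a few degrees and tilt it toward the block, keeping the camera and s polarizer fixed. I'll compare several offsets on this face and take the smallest that clearly separates gray from white, accepting some lines. Then I'll cut a short run on the spare block and check that boundaries don't smear along the cutting depth before locking the lighting.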